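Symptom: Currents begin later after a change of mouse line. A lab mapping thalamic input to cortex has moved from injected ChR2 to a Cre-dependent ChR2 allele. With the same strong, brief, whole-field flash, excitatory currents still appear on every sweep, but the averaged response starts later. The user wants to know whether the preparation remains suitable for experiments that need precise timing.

Expect that it does, because later onset need not mean poorer precision. Lower expression can add a steady delay, shifting mean latency while jitter stays low.

Averaged traces cannot settle this. Measure onset in single sweeps and compare per-cell standard deviations between the two preparations. If they are similarly low, continue with a separate latency reference for the new line. If jitter has risen, vary light power and consider polysynaptic input. Evidence for preserved jitter comes from another pathway, so verify it here, especially if the input is sparse.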